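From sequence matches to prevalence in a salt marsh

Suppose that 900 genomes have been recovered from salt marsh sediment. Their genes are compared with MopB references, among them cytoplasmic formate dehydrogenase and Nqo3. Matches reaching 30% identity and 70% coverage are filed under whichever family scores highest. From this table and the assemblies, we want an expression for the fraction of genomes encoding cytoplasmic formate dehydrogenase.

Dividing the genomes with a hit by 900 risks crediting the enzyme to organisms whose only hit is a complex I subunit. The reason lies in how scores arise.

An alignment score sums contributions from hundreds of positions. Nqo3/NuoG shares the enzyme's fold and iron-sulfur domains, while its missing metal ligand alters just one contribution. Variation elsewhere can therefore make a formate dehydrogenase reference outscore an Nqo3 reference. It follows that we must read the ligand directly in every hit, even the highest-scoring.

Translate whole genes, preserving selenocysteine, align them with both families, and locate the molybdenum or tungsten ligand from a known structure. Cysteine or selenocysteine passes, a clear absence fails, and fragments or ambiguous alignments remain unresolved. Cross-check these outcomes against a tree and adjacent genes.

Let R count genomes with a passing sequence, and U those with unresolved candidates but none passing. Prevalence is then R/900, or (R + U)/900 including unresolved cases. Report both, plus the fraction of hits failing, which has no established value. Neither estimate proves activity.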